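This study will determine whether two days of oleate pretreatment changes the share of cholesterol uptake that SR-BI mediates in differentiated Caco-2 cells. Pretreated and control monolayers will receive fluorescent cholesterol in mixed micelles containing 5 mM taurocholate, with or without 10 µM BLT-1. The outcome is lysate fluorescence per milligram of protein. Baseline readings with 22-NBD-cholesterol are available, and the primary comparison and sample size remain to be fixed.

Use 21-methylpyrenyl-cholesterol for the primary outcome, and validate it before fixing the sample size. BLT-1 should remove more than 60% of its uptake while leaving NBD signal essentially unchanged. An NBD endpoint could therefore miss SR-BI at any sample size. Because support is limited and findings vary between laboratories, a local pilot will check both expectations.

The pilot will confirm that pyrene uptake rises steeply between 2 and 5 mM taurocholate, then test BLT-1 against both probes. A fall in pyrene alone will support specific inhibition. If both fall, we will test whether the effect persists without SR-BI. If neither falls, we will verify inhibitor activity and receptor expression.

We will compare the inhibited fraction, 1 − (BLT-1 signal / vehicle signal), between pretreatments using blank-corrected values. The responsive tracer's pilot effect and variance will inform replication.

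NBD will count as a passive comparator only after carrier, ezetimibe and SR-BI or NPC1L1 knockdown checks. Its uptake can decline in Caco-2 cells given high-dose ezetimibe and in mouse macrophages lacking SR-BI.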